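When mRNA is delivered to adherent cells with a lipid-modified polycation, less polymer can be more toxic. With C14-PEI, an alkylated 600 Da polyethylenimine, a polymer:RNA mass ratio of 4 mixed at pH 7.4 forms micron-sized aggregates. These lower viability and give much brighter reporter expression than particles made with twice the polymer. Yet they encapsulate nearly all the RNA and have a zeta potential of about +40 mV, much like dispersed particles. Choosing the least polymer that passes binding and charge checks can therefore select the more toxic preparation.

Aggregation likely drives both effects, because adding polymer or mixing at acidic pH each reduces size, toxicity and expression together. Aggregates may settle onto cells and raise the delivered dose, or they may disrupt membranes and release RNA more readily once taken up. Either remains possible, so do not assume that diluted aggregates behave like dispersed particles.

For C14-PEI, use ratio 8. Mix 500 ng mRNA with 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4, and leave it for 1 hour at room temperature. This gives particles of about 300 nm and viability above 80%. Reporter brightness falls roughly eightfold or more, but nearly all cells still express, and gene editing falls by up to about a fifth. If you must keep ratio 4, mix at pH 5.4 instead. This also restores small size and viability, but gives still weaker expression and nearly halves editing.

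For other lipid-modified polycations, test the lowest ratio that binds nearly all RNA, plus twice and four times that, at fixed RNA dose. Measure diameter after complexation and in medium, then viability and your endpoint, with medium-only, untreated and polymer-only controls. This detects the problem, not its cause. If lower ratios give larger, more toxic particles, raise the ratio before trying acidic mixing. If the lowest stays small, is tolerated and delivers enough, keep it. If all aggregate or harm cells, change mixing conditions or dose and retest.

The effect is established for C14-PEI in adherent lung cancer lines. Other carriers, suspension or primary cells, and animals need their own assessment. Reducing polymer remains right when all ratios are dispersed, toxicity rises with polymer, and polymer alone reproduces it. Choose the lowest ratio that stays dispersed, is well tolerated and meets your functional endpoint.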